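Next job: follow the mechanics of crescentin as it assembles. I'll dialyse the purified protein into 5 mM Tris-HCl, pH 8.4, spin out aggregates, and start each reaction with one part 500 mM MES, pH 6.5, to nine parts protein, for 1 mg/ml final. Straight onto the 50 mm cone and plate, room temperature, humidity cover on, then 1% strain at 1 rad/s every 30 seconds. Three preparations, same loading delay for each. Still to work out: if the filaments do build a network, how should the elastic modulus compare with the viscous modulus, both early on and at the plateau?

The comparison rests on how quickly filaments connect and how slowly they relax. Adding the MES gives 50 mM buffer, which overwhelms the Tris and drops the pH promptly. At 1 mg/ml, roughly 20 µM crescentin, long filaments should overlap extensively. Once entangled or linked, they relax little over the second or so probed at 1 rad/s, and so store more energy than they dissipate. A strain of 1% should be gentle enough to preserve this.

One concern is the loading delay. Keeping it constant makes preparations comparable, but does not recover the missing start. Intermediate filament-like proteins can assemble within seconds to minutes, so the initial liquid stage may well end before the first reading. This affects whether a crossover is seen, without changing the ordering in the network.

Another is that the instrument assigns all torque to the bulk, whereas protein can form an elastic film at the exposed rim. A buffer blank lacks this film, so subtraction would not cancel it, and a humidity cover does not prevent it. Its apparent contribution is about three times the surface modulus divided by the plate radius, or roughly 0.1 to 1 Pa for films of 1 to 10 mN/m. That could inflate a soft gel's modulus, and deserves a check with a different geometry before absolute values are quoted. To reverse the prediction, however, it would have to conceal a mainly viscous bulk, which is unlikely if long filaments do form a network.

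The elastic modulus should therefore exceed the viscous modulus, probably from the first reliable reading, and rise to a plateau where it is roughly three to ten times larger, corresponding to a phase angle of about 6 to 18 degrees. The early margin may be smaller. Any viscous-dominated stage should be brief, and the absence of a recorded crossover would be consistent with gelation during loading.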